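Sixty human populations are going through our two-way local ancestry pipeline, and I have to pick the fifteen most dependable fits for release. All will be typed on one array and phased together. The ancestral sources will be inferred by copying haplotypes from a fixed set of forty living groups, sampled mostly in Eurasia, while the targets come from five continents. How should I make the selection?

Platform differences would be the obvious concern, but a single array with joint phasing takes care of that.

More important is that every assignment is second-hand. A method that recognises things by their relatives needs relatives that take sides. Otherwise, two very different things produce much the same pattern of matches.

Our mostly Eurasian donors may take sides for some source pairs and hardly at all for others. Picking the fifteen largest source Fst values could therefore release poorly resolved fits and exclude good ones. This is probably why that Fst can be nearly uncorrelated with expected accuracy across real populations.

I'll use Rst, the contrast in how panels relate to the sources, which tracks accuracy better, though loosely. First I'll rebuild the sources from their most probable segments, setting aside fits with almost no minor ancestry. Then I'll estimate Weir–Cockerham Fst, F, with site-specific counts, summing numerators and denominators before dividing. For sources a and b, Rst averages [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over the forty panels p. I'll choose fits that rank well on both Rst and expected accuracy, since the latter assumes a correct model and can flatter fits with poor donors.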